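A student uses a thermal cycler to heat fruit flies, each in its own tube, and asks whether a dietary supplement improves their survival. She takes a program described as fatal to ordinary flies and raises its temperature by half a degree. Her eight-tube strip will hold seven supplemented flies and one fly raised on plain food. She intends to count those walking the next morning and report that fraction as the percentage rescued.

Question 1. What would her "percentage rescued" get wrong?

It would credit the supplement with flies that would have lived anyway, possibly half of them. Should four supplemented flies live and the control die, Fisher's exact test would give a one-sided p-value of 0.5. She could report only the counts and that the benefit is undetermined.

Question 2. Why can't the program's reputation replace controls?

It might rest on one fly, and slightly more heat verifies nothing. She should find how many comparable untreated flies, n, were tested. If all died, 1 − 0.05^(1/n) gives the one-sided 95% upper survival limit, which is 95% for one. Repeated untreated runs in her cycler would establish the actual baseline.

Question 3. How should she redesign the experiment?

She should anticipate surviving controls, randomize diets and wells, and heat both groups simultaneously. With average survival p and difference d, each group needs about 16p(1 − p)/d² + 2/d flies for 80% power at two-sided 5% significance. Telling 80% from 50% takes nearly fifty each.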